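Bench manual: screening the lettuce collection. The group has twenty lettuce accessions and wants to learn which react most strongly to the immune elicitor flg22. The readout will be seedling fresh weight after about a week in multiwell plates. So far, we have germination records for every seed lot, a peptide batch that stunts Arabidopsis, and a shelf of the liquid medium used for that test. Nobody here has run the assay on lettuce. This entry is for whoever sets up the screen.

Establish whether sucrose affects the response before screening the collection. Arabidopsis medium usually contains 1% sucrose, which can make responsive poppy cultivars look insensitive. If lettuce behaves similarly, the bottles on the shelf could give a misleading ranking. The evidence is limited to poppy and the mechanism is untested, so check directly.

1. Germinate a few accessions on solid Murashige and Skoog (MS) medium for two to five days. These plates may contain sucrose, because the concern is the treatment liquid.
2. Prepare liquid MS with vitamins at pH 5.7, with either 0% or 1% sucrose. Use the same MS strength in both so that only sugar differs.
3. Give each medium either water or 5 µM flg22. Transfer at least eight seedlings per accession and combination into 24-well plates, at 500 µL per well. Each medium needs its own mock because sugar can alter baseline growth.
4. Include Arabidopsis to confirm that the peptide is active. It responds even with sucrose, so it cannot tell you which medium suits lettuce.
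5. Start with five to seven days at 23–25 °C under 16-hour days. Leave both liquids unchanged, since refreshing just one would confound the comparison.
6. Blot and weigh the seedlings. For each accession, medium, and run, percent inhibition is 100 × (1 − mean treated weight / mean mock weight).
7. Repeat from a fresh sowing, because an unsuitable medium may give an occasional response. Screen all twenty accessions in the medium that provides healthy mocks and reproducible inhibition. Record accession differences that disappear without sugar as medium-dependent.
8. Before labelling any accession insensitive, measure its reactive oxygen burst with luminol on leaf discs or Amplex Red on roots. A plant can perceive the peptide without becoming measurably lighter.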